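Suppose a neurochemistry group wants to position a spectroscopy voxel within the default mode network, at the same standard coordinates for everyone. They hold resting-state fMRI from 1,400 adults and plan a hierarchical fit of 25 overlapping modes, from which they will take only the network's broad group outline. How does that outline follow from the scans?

Each voxel sums contributions from several networks, so person s yields Yₛ = PₛAₛ + Eₛ, with maps Pₛ, amplitude-scaled time courses Aₛ and noise Eₛ. Modelling each Pₛ as varying around a shared P lets all the scans inform the group maps.

Connectivity comes from Aₛ, and its similarity across people can rise sharply in larger fits. The outline, however, needs only one broad column of P, for which about 25 modes is enough. Fit 25, select the default mode map, and place the voxel within it.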